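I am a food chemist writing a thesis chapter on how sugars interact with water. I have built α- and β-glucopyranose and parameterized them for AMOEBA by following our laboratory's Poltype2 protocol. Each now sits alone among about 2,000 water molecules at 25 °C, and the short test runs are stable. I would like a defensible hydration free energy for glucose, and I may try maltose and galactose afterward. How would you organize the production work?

Most newcomers would launch the lambda windows now, because stable tests suggest sound parameters. Your protocol, though, probably includes a step borrowed from small alcohols that scales hydroxyl oxygen quadrupoles by 0.6–0.7. In glucose this sacrifices roughly a kcal/mol of hydration at each hydroxyl, leaving you 4–6 kcal/mol short of the widely used experimental value of −25.5.

Begin with the parameter files. Confirm that Poltype2 used grid-based distributed multipole analysis, or treat my expected values as provisional. Lay the final oxygen quadrupoles beside the unscaled gas-phase ones. They should be identical. If the ratio is 0.7, divide each component by 0.7, and do likewise for 0.6. Introduce no scaling on hydrogen. Nothing else in this plan is likely to move your answer as much.

Next, re-equilibrate and find the free energies of turning off three things: electrostatics in vacuum, electrostatics in water, and van der Waals interactions with water. Subtract the second and third from the first. Run three replicates per anomer and quote their variation, as bootstrap errors will be too small. Your β result should fall close to −26 kcal/mol. Report 0.36 times the α result plus 0.64 times the β result.

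Then gather supporting evidence, because the experimental figure depends on a tiny vapor pressure and could be off by several kcal/mol. Count hydrogen bonds to water using a 3.5 Å donor–acceptor limit and angles over 145°. You should see about 11, with donor lifetimes around 8 ps. Check that diffusion at 0.1 mol/kg, corrected for box size, is about 6.6 × 10⁻¹⁰ m²/s.

Finally, state the limits. The improvement may not hold beyond about 0.5 mol/kg, and at a syrupy 4 mol/kg you should expect diffusion around fivefold too slow, twice the factor you would get with scaling. Maltose can use full quadrupoles, but its glycosidic torsions need separate validation against NMR. Galactose is untested, so run both 0.7 and 1.0 and let independent data decide.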